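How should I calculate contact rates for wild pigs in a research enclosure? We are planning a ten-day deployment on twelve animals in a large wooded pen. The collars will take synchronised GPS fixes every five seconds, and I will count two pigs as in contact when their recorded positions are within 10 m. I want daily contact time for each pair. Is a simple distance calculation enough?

Yes, calculate the distances straight from your fixes.

Extra work is needed when fixes are far apart, say half an hour, and people predict the positions in between. In wild pigs, that can uncover more contacting pairs while lowering the rates of some group-mates, as it does in at least one population. Those analyses need raw and predicted rates compared for each pair. Your collars record together every five seconds, so you already observe all but the most fleeting meetings. With no interpolation step, there is no second rate to compare.

Here is how I would proceed.

1. Remove records from handling periods and dropped collars, along with fixes that imply impossible speeds. Use the same filters for every pig.
2. For each pair, join the records by timestamp and retain the times when both pigs have a valid fix. Treat the remaining times as unobserved, because a failed fix tells you nothing about separation.
3. Project the coordinates into metres. The distance is the square root of the sum of the squared easting difference and the squared northing difference.
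4. Give each shared timestamp a 1 if that distance is 10 m or less, and a 0 otherwise.
5. For each day, multiply the number of ones by five to obtain observed seconds of contact. Also divide the number of ones by the number of shared timestamps, so that pairs with different amounts of missing data are comparable.
6. Before deployment, leave a few collars at known spacings under the pen's canopy. This tells you how sharply they distinguish distances near 10 m, which belongs in your methods.

Use the directly scored contact time as your result, and report it for each pair with the proportion of observed time it represents.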